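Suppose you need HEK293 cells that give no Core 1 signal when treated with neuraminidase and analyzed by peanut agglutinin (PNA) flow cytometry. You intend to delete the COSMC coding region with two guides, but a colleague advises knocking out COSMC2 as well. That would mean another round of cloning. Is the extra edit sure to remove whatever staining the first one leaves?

Yes. In HEK293, knocking out both genes abolishes the weak PNA staining that persists when COSMC alone is lost. The design follows from the source of the signal.

Measured fluorescence consists of background plus PNA bound to exposed Core 1. Making Core 1 requires active C1GALT1, which normally relies on COSMC to fold. Deleting COSMC would therefore leave only background if nothing could take its place.

In these cells, COSMC2 partly takes its place, probably by acting as a less efficient chaperone. Even a complete COSMC deletion thus leaves a signal that cannot be dismissed as background. Removing it means eliminating either the substitute or C1GALT1 itself.

Since the two homologs closely resemble each other, design guides and genotyping primers unique to each, and verify both edits. Expose the cells to 100 mU/ml neuraminidase at 37 °C for one hour, then use 0.2 μg/ml biotinylated PNA, with wild-type and no-lectin controls. Staining cannot establish that every molecule is gone, so the proper claim is "undetectable by PNA." Take the advice and make both edits.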